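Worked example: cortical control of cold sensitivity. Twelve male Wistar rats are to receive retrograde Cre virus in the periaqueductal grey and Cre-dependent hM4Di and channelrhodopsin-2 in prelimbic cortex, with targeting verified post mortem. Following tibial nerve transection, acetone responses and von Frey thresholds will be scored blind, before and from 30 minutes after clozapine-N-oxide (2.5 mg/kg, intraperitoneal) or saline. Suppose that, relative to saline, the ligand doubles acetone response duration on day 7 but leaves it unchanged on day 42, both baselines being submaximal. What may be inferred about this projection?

Your saline comparison cancels handling and injection, but not the actions of clozapine-N-oxide or its metabolite clozapine on native receptors. To explain the result, though, these would have to double cold responses on day 7 and do nothing on day 42. At 2.5 mg/kg, clozapine exposure should be modest, and sedation or analgesia would tend to shorten responses. Drug sensitivity could change as neuropathy develops, so injured rats lacking hM4Di would be the formal check, but the size and direction make this explanation unlikely.

The two days also differ in time since transduction. Could the receptor have stopped working? It would need to lose most of its effect, whereas neuronal expression from standard vectors usually persists for months, and widely spaced doses should not cause lasting desensitisation. Your histology will show whether expression persisted, and the submaximal baselines argue against a ceiling.

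You can reasonably infer that prelimbic neurons projecting to the periaqueductal grey restrain cold responsiveness early after injury in these male rats, and that this restraint is lost or much weakened by day 42. The result does not distinguish reduced cortical activity from reduced downstream responsiveness. Since systemic ligand inhibits these neurons' collateral outputs too, assigning the effect specifically to their periaqueductal terminals would require local inhibition.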